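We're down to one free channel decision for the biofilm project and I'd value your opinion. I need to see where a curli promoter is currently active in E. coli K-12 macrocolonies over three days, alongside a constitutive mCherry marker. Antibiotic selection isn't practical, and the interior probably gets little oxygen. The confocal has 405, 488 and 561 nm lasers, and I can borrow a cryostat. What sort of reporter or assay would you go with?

I'd use a single-copy chromosomal fusion of the csgBAC promoter to destabilised superfolder GFP, imaged at 488 nm in cryosections. Integration at attTn7 or the lambda site avoids selection, and a degradation tag makes the signal reflect recent activity. Start with the slow ASV tag, since AAV and LVA, which work on plasmids, can erase the smaller signal from a single copy. This doesn't hold for every construct, so check brightness against untagged GFP at the same site, which also shows accumulated history. Expect fading to take hours, and time it after blocking translation with chloramphenicol and spectinomycin, including in older colonies, where turnover may differ.

Both GFP and mCherry need oxygen to mature, so a dark interior could mislead you. Harvest separate colonies each day, fix in 4% formaldehyde to stop synthesis and degradation, embed in OCT and cut vertical sections of 10 to 20 µm. Leave these in aerated PBS for a few hours before imaging. Recovery after fixation can be incomplete, so test it with a constitutive GFP carrying the same tag, and be cautious with ratios to mCherry.

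If the interior stays dark in that control, switch to HCR RNA FISH against csgBA with a 488 nm dye. It needs no oxygen and reports current transcripts, so it's also the best validation. Flavin-based reporters such as iLOV avoid the oxygen problem but are usually too dim.

Grow on salt-free LB agar at 28 °C, and omit Congo red from imaging plates because it fluoresces in the mCherry channel. Check that your K-12 stock makes curli first, as lab lineages vary.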